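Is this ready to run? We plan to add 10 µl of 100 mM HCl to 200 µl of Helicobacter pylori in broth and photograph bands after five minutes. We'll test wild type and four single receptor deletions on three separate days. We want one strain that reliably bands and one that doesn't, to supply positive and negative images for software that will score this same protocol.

Best answer: You are removing parts singly and recording only a final pattern, which can conceal a part whose job another takes over. That matters when the pattern is used to say what each part does.

In this species, two receptors can cover for each other in acid escape. Also, a mutant with no band may still flee a local gradient, probably because a bolus acidifies the whole chamber. Anyone assigning sensors would need to film combined deletions near a tiny acid source.

Both effects may occur in your chambers, but neither can change your answer. You need pictures with and without bands under this exact protocol, whatever produces them. Run it as written, choose the strains that behave consistently on all three days, and label the images "band" or "no band".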